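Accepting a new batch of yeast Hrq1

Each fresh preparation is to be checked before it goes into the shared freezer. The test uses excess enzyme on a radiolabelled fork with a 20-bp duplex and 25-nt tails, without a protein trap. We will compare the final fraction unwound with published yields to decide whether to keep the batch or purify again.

A published yield depends on which reagent started the reaction. Hrq1 preincubated with ATP unwinds roughly twice as much of this fork as Hrq1 preincubated with DNA.

1. Warm one aliquot with ATP and MgCl2 for 5 min at 37 °C, then add fork, to obtain the higher yield.
2. Warm another identically with fork and MgCl2, then add ATP, to cover the customary order.
3. Give both 100 nM enzyme, 2 mM ATP, 10 mM MgCl2 and 2 nM fork finally, so only order differs.
4. A mismatched reference can condemn good protein, so accept or reject the batch against yields obtained in the same order.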